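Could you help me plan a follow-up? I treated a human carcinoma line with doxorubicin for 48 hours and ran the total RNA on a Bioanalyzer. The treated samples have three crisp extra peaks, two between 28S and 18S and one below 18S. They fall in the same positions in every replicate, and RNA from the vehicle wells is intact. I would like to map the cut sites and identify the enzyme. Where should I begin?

Begin with a Mycoplasma PCR on the cultures that gave this RNA. Clean cells typically respond to chemotherapy with diffuse rRNA fragments, and infection can replace that smear with a few crisp bands. Replicates from one stock share its infection, and infected cells can yield intact RNA when untreated, so neither observation clears them.

If the test is positive, repeat the treatment in clean cells, or cured ones that retest negative. A change to smearing implicates infection. Apoptosis can also give discrete fragments, but map cut sites only if yours persist in clean cells.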